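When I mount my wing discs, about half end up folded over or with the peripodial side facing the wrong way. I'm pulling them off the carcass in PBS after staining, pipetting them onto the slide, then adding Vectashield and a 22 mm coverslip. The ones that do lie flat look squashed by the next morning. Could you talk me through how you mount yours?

I'd do the final dissection in mounting medium on the slide, and support the coverslip. The folding probably comes from pipetting loose discs and letting them drift, and the squashing from the coverslip settling overnight, since ordinary Vectashield doesn't set.

After the last wash, leave the carcasses in Vectashield for at least 30 minutes, or overnight at 4°C. Going through 50% glycerol first helps if they shrivel. Move a few into a small drop on the slide, free the discs with forceps or tungsten needles, and remove all debris.

Drag each disc by its notum into a thin film of medium, where it can't float, and turn it over as needed. The disc is slightly cupped, and the peripodial side is usually the smoother, convex face. Put that upwards for apical imaging.

Place a strip of double-sided tape on either side as a spacer, lower the coverslip slowly with forceps, and feed more medium in gently from an open edge, roughly 20 to 30 µl in total. If the discs still drift, use tiny dabs of vacuum grease at the corners instead, and press until the glass just holds them. Seal with nail polish and store flat at 4°C.

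If orientation remains troublesome, mount between two coverslips so you can image from either side.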